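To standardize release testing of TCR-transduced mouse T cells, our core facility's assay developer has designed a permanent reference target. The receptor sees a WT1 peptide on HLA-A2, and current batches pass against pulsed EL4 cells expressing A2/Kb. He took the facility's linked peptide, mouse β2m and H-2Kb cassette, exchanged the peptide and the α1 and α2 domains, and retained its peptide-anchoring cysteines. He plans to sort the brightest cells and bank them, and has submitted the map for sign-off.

I would revise the map before approving it. The domain exchange turns a conventional mouse single-chain trimer into a chimera, where familiar design choices may stop working. With mouse β2m, both the disulfide trap and its usual alternative, Y84A, can yield targets that competent T cells ignore entirely. Sorting for brightness does not test recognition, so the facility could end up rejecting good batches.

**Redesign the cassette.** Use human β2m despite the murine host, return residue 84 to tyrosine, and introduce H74L (mature numbering). Place the WT1 peptide directly behind the human β2m leader. Follow it with a 15-residue glycine-serine spacer lacking cysteine, mature human β2m, a 20-residue glycine-serine spacer and the membrane-bound A2/Kb chain. Prepare a negative reference that differs only in its peptide.

H74L is reported to steady peptide binding, and mouse β2m may destabilize the human domains. However, the contributions of the three changes have not been separated, and support does not extend beyond a single epitope and receptor family.

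**Qualify the line before banking.** First, confirm that the day's T cells kill pulsed EL4 bearing the untethered chain, raising HLA with IFN-γ beforehand if necessary. Next, verify surface display with an antibody to human β2m. Then run small cytotoxicity and cytokine assays on the WT1 and negative references. Read some supernatant undiluted, because the routine dilution assumes a strong signal. Should recognition be absent, compare variants that alter either β2m or the groove, and select on specific T-cell activity.

Add cells bearing an almost nonbinding TCR as well. Dense antigen can make poor receptors look acceptable, and this must be checked for each host line. If the reference will also be implanted, compare its growth with parental EL4 in A2/Kb transgenics, without assuming that human β2m will cause rejection. Finally, state in the assay documentation that it does not measure recognition of naturally processed WT1.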